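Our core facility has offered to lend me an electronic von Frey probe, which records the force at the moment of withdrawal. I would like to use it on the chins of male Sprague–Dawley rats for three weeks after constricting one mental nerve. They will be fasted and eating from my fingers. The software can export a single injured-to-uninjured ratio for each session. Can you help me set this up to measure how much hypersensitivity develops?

Export the raw forces for each side. In fasted, hand-fed rats, filament thresholds on the uninjured side rise after constriction while those on the injured side stay stable. The ratio consequently falls to about one half by three weeks with no drop on the injured side. Recording force electronically does nothing to secure that denominator.

Choose a range covering at least 40 g. Filament thresholds on the feeding rat's chin already lie near or above 15 g, and you need room for an increase. Your probe's absolute readings need not match filament values, so collect all your references with the same tip and loading rate.

Train the rats for 12 days to eat continuously, then record three preoperative baselines per side. Include sham-operated animals, test blind every few days, and feed everyone after each session. Plot left and right separately, expecting the movement to be on the uninjured side.

Express each side as a change from its own baseline, and use the injured side's fall beyond any change in shams as your measure of hypersensitivity.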